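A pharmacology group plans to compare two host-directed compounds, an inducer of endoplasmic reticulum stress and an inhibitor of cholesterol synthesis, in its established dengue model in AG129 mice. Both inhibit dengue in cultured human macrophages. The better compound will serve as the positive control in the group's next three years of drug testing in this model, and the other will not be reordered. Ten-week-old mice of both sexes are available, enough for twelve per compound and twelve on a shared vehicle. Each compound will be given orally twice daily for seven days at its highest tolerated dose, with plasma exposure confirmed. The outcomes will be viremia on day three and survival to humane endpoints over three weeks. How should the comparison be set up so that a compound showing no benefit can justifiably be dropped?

What must a negative result mean here? It need only show that the compound would be a poor positive control in this model, which is much narrower than showing that it cannot treat dengue.

Could the mice be unfair to one compound? Yes, because AG129 mice lack type I and type II interferon receptors, whereas human macrophages have both. A compound that works partly through interferon could fail here, and species differences in cholesterol handling could matter too. Does that change my decision? No, because the next three years of testing will use these same mice. A compound that fails for either reason is still useless for the job.

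Could I be dropping it for underdosing? Each is given at its highest tolerated dose with exposure confirmed, so there is little room to do better. Could toxicity during infection mask a survival benefit? Possibly, but that too would count against a routine control.

Are twelve mice enough? For log viremia, the 95% interval on a difference from vehicle extends about 2.07 times the square root of 2/12, or 0.85 standard deviations, either way. I could miss a modest effect, but a positive control needs a large one that appears reliably in groups of this size.

So what would I do? I would run the three arms concurrently as planned, randomized within sex and balanced across cages, with identical dosing schedules and blinded endpoint assessment. I would specify beforehand the smallest useful reduction in day-three viremia, with survival as supporting evidence. I would drop a compound whose interval excludes that reduction and which shows no survival benefit, and adopt neither if both fail.

I cannot predict the winner, but I am confident that this design justifies the purchasing decision.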